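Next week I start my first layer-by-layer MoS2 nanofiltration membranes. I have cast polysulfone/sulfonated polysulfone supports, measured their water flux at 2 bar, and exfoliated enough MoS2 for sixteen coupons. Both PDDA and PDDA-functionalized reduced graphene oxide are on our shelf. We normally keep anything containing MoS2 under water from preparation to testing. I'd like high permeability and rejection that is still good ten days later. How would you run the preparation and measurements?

Your routine needs one exception: these membranes should be briefly dried before storage. Staying wet prevents restacking and pore collapse, but charge attraction may be too weak to anchor the new coating, and part of it can float away. A little drying appears to draw it into closer contact with the support.

1. Choose the functionalized graphene oxide, with sheets about as large as your MoS2. It should lose around a fifth of its permeability on drying, mostly through changes in the support. Plain PDDA loses about twice as much, apparently because it leaves aggregates that restack. It may also leave loose regions that swell in salt.
2. Dip alternately in polycation and MoS2, each at 0.5 g/L and pH 7 for about 15 minutes, rinsing every time. Aim for nine bilayers, as films begin to delaminate past twelve or so.
3. Following the last rinse, put the coupons in a 60 °C oven for 10 minutes. Set a timer, because a fully dehydrated support loses its permeability.
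4. Now transfer them to storage water. Keep some undried coupons in separate dishes, and examine both sets for bare spots or drifting brown film.
5. Test four kinds of sample at 2 bar: dried coated, undried coated, dried bare and undried bare. Divide permeate volume in liters by area in square meters, time in hours and pressure in bar. If drying takes more permeability from the coated samples than from the bare ones, suspect restacking.
6. Measure polyethylene glycol rejection at steady state before storage and again on day ten. A damaged coating can give excellent flux, so rejection is the more telling result. If it falls, look for peeling before assuming oxidation.

Only this oven setting has evidence behind it, and adhesion was judged by eye. Use your controls to find the gentlest drying that keeps the film on.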